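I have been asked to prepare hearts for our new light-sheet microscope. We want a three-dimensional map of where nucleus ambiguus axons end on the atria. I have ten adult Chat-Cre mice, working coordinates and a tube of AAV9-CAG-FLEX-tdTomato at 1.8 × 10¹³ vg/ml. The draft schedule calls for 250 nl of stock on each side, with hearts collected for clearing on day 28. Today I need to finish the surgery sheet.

These images come about because infected medullary neurons make reporter that gradually fills their axons down to the heart. That takes three to four weeks, and the mouse must stay well throughout. Here the draft worries me. AAV in the ventrolateral medulla has been reported to cause sudden toxicity after two to three weeks, even following smooth recovery. The mechanism is unknown, but local circuits run breathing, swallowing and blood pressure.

So my main change is the dose. Vector genomes equal titer in vg/ml × nanoliters × 10⁻⁶, which puts the draft at 4.5 × 10⁹ per side. I will mix 1 µl of stock with 9 µl of cold sterile PBS, giving 1.8 × 10¹² vg/ml. I will place 50 nl at each of three sites, about 300 µm apart rostrocaudally to reach the scattered cardiac neurons, and wait five minutes before each withdrawal. The right side alone can label cardiac ganglia, so I will start there, with 2.7 × 10⁸ vg altogether.

No safe threshold is established. A couple of pilot mice will therefore go the whole 28 days first, with humane endpoints agreed beforehand and daily records of weight, breathing and activity. Late decline will mean lowering the dose again.

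Will it be bright enough? The limited support for this dose comes from immunostained sections, so I must test cleared tissue myself. After perfusion, I will section one pilot heart, stain for tdTomato and the ganglion marker PGP9.5, and quench with 0.1% Sudan Black. I will immunolabel and clear the other. If only the sections show fibers, I will work on antibody penetration and imaging before considering more virus.

Finally, I will check that reporter appears in ChAT-positive ambiguus cells and is absent from a Cre-negative control and from the dorsal motor nucleus of the vagus, which also supplies the heart.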